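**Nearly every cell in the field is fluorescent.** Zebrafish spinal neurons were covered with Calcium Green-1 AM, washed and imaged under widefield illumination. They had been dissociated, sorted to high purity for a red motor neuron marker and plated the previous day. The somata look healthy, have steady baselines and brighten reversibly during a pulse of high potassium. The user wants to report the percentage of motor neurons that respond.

**Assessment.** Widespread labeling is the expected result in this dish.

It would deserve suspicion in a whole larva if dye uptake were the evidence for motor neuron identity. There, stripping muscle and flooding the cord risks labeling interneurons and severing motor axons. The remedy is to peel just the skin and leave dye on the intact muscle for an hour, so that it can presumably enter by the motor nerves.

These cells, however, were selected by a motor neuron marker before they met the dye. Loading has no need to be selective, and applying it directly to the somata is correct.

**Action.** Keep the existing protocol and analyze the recordings.

1. Outline each healthy, loaded soma and subtract nearby background.
2. Average about ten frames before the pulse to obtain F0.
3. Calculate ΔF/F = (F − F0)/F0.
4. Score responses using a cutoff safely above baseline fluctuations, trying 10% first.
5. Divide responders by the number of cells analyzed, and report the percentage for each independent culture.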